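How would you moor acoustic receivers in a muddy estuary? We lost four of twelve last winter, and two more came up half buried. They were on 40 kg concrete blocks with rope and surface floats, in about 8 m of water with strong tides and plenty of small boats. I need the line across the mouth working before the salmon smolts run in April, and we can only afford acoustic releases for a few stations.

I'd get rid of the surface floats and use wide, heavier anchors with ground lines you can grapple. Floats get snagged or stolen and help the tide drag the mooring, and 40 kg of concrete weighs only about 23 kg underwater.

Use roughly 80 to 100 kg of steel on a frame about a metre across, with mud plates to spread the load. Clamp the receiver to a rigid post, hydrophone up, 1 to 1.5 m above the bed. Run 25 to 30 m of leaded line to a second anchor of about 20 kg, and record both positions so you can drag across it. Check clearance and permissions with the harbour authority.

Put your releases, with rope canisters, in the main channel or where ground lines would silt over. In very soft mud, suspend the receiver beneath a hard subsurface float about 2 m off the bottom, with any release well clear of the sediment. Existing piles or navigation buoys are cheaper if well placed, though often noisier.

Deploy by February, range test through a spring tide, and practise one recovery. Start at about 150 to 200 m spacing and adjust using your actual smolt tag model. If your remaining receivers allow, stagger extras behind the channel stations, so that one loss doesn't open a gap.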